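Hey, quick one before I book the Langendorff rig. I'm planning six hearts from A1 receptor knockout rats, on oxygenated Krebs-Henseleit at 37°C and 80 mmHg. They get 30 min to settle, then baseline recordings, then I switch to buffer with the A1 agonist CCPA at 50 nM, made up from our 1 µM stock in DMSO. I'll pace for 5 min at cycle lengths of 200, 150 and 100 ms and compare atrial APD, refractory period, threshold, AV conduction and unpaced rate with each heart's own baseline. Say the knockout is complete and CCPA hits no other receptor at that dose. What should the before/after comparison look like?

With no A1 receptor and no other target, CCPA itself should do nothing. However, the usual before/after design assumes a concentrated drug stock, leaving solvent at around 0.1% or less, so that the two buffers are effectively identical apart from the drug.

This stock does not meet that assumption. Going from 1 µM to 50 nM is only a twentyfold dilution, so the perfusate will contain 5% DMSO. That is about 0.7 M, added to a buffer of roughly 300 mOsm. DMSO crosses membranes, so the initial osmotic water shift will partly subside, but at this concentration it also affects ion channels, excitability and contraction. None of that requires an A1 receptor. Drift with perfusion time could contribute too, although it should be small by comparison over a short protocol in a stable heart.

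As planned, the comparison is unlikely to be flat. Slower unpaced rate and AV conduction are plausible, with shifts in APD, refractory period and threshold, and possibly loss of 1:1 capture or conduction at 100 ms. The exact sizes and directions cannot be predicted confidently, but the changes could easily be mistaken for residual A1 signalling or an off-target action.

Before booking the rig, check that the stock really is 1 µM. If so, make a fresh 1 mM stock and add 50 µL per litre, giving 0.005% DMSO, with the same solvent concentration in the baseline buffer. The knockout hearts should then show no change beyond the small drift seen in vehicle-only time controls.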